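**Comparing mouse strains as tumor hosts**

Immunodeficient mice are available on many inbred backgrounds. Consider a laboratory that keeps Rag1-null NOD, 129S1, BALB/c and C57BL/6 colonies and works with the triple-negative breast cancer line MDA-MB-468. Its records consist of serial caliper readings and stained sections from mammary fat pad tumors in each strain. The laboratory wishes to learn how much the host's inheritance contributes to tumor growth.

Such records arise because investigators reasonably put breast cancer cells in their tissue of origin. Each measurement, however, reflects the host acting through one local environment. Strains that look identical in the fat pad can differ under the skin. The fat pad may provide support that restrictive hosts otherwise lack, although this is untested. Conversely, loss of a stromal gene such as integrin α11 can restrain fat pad growth with no detectable subcutaneous effect. These patterns rest on limited evidence from MDA-MB-231, so their size must be estimated for any other line.

The remedy is to test every strain at both sites.

1. Pilot the flank and the fourth fat pad to establish growth rates and the variance needed to choose group sizes.
2. Allocate mice of each strain randomly between the sites. If resources are short, retain NOD, BALB/c and C57BL/6, which span the expected range.
3. Hold sex, age, cell preparation and dose constant. Begin with 2.5 million cells in 100 µL of phosphate-buffered saline. Add Matrigel only if engraftment demands it, as it might obscure stromal differences.
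4. Follow growth for four weeks, taking volume as length × width²/2. Compare sites at about day 21, adjusting to the pilot, because tumors beyond roughly 500 mm³ develop ulceration and necrosis.
5. Fit log volume against strain, site, time and their interactions, treating mouse as a random effect. Test the strain-by-site interaction, and back-transform strain contrasts into ratios with confidence intervals for each site. Nest histological images within tumors.
6. Confirm that the assay can expose a host effect by examining NOD against C57BL/6 in the flank, where NOD tumors are expected to be larger.

The wording of the conclusion matters as much as the design. Equal growth, however precisely measured, applies only to the site, dose and time examined. Any claim that background matters little requires testing the other site.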